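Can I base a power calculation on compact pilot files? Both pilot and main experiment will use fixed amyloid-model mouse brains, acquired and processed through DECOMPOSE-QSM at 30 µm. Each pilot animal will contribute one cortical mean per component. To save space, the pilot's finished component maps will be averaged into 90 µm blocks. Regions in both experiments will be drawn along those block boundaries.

Counting voxels as replicates is the common objection, but you're using one value per animal.

A change of scale in a two-component analysis does make me pause, because a fit can reapportion signal when small sources become unresolved. In amyloid-bearing cortex, reconstructing at 90 rather than 30 µm lifts the paramagnetic mean and reduces diamagnetic magnitude, mimicking added iron. Diluted plaques and inadequately sampled fields are probably responsible.

For that to happen, the reconstruction has to receive coarse data. Yours finishes at 30 µm, before any averaging. The mean of equal, complete blocks is exactly the mean of their original voxels, so each animal's values, and the variation between animals, are unchanged. Take the standard deviations from the compact files and do your usual power calculation.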